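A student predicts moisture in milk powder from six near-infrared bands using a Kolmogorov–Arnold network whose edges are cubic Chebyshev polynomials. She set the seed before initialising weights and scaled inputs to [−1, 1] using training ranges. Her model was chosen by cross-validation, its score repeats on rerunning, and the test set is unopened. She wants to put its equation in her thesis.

1. What should she do first?

She should write out the trained polynomials at full precision, with the input scaling, and check that they match the network's predictions.

2. Is one export enough?

Yes. Identical reruns can give different equations when spline edges are converted by selecting and fitting replacement functions. Her edges are already polynomials, so that step never occurs.

3. How does she finish?

She scores the equation once on the test set, clipping and flagging out-of-range inputs, and reports its coefficients, seed and score as usual.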